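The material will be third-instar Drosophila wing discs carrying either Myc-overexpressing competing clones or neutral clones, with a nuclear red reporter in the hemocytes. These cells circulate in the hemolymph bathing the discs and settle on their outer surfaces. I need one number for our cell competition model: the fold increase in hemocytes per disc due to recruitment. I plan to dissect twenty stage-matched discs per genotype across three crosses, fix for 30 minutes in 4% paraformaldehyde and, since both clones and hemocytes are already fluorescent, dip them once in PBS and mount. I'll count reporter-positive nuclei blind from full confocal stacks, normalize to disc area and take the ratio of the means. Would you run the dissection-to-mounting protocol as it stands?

Blind counting, stage matching and three crosses cover observer bias and biological variation, so the question is whether the cells on a mounted disc are the ones the model means. Thirty minutes in paraformaldehyde should preserve adequate red fluorescence, and with no antibodies to remove, one dip is enough for imaging. Full stacks capture both surfaces, and area normalization addresses Myc-driven differences in disc size.

However, the washes in a staining protocol also dislodge loosely associated cells, and this protocol has almost none. Each disc comes out of hemolymph containing labelled hemocytes, with more released as the larva is torn open. Cells merely resting on it go straight into fixative, which can crosslink them in place. A dip afterwards is unlikely to remove them, and the nuclear reporter cannot distinguish them from recruited cells.

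The neutral clones might seem to control for this, but a shared background does not cancel in a ratio. As an illustration, 30 attached cells against 10 is a threefold increase, yet adding 20 bystanders to each gives 50 against 30, or about 1.7-fold. If the genotypes differ in circulating hemocyte numbers, carryover could instead mimic recruitment. Its size here is unmeasured, but more discs would not remove the bias, and the magnitude is exactly what the model needs.

Rinsing before fixation should reduce carryover, although vigorous handling could strip recruited cells too. The rinse therefore needs to be gentle and its effect checked.

I would not run the protocol as it stands. Pass the live discs through a fixed series of gentle rinses in fresh PBS before fixation, identically for both genotypes. Choose the number of rinses in a small pilot on both genotypes, taking the point at which counts level off, and then collect the full set.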